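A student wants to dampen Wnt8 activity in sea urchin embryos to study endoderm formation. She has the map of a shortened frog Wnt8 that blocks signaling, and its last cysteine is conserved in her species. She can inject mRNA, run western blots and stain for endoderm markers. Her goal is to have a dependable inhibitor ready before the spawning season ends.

**What matters most?** Build several truncations: the aligned endpoint, one about 12 residues earlier, and affordable neighbors, all without added tails.

**Why not simply copy the frog endpoint?** Neither length nor the cysteine guarantees potency. The same trim makes human WNT11 more inhibitory and frog Wnt11b less so. Evidence covers only that pair, so urchin needs testing.

**How should she choose?** Inject equal doses, blot a shared epitope, and compare loading-corrected bands with full-length Wnt8. Favor an abundant protein that reduces endoderm markers, after checking that excess full-length ligand gives a distinguishable pattern.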